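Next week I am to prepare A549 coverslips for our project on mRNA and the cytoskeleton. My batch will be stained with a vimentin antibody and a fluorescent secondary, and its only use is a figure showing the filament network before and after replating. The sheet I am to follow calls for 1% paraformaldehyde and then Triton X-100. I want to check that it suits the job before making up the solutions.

Fixation would concern me if these coverslips were headed for proximity ligation between vimentin and live-probed poly(A)+ mRNA. In that assay, this recipe yields less signal than methanol and acetone, and good staining gives no hint of it. My batch, though, is purely for immunofluorescence, and vimentin in A549 cells stains similarly with either preparation. The picture of the network is my entire readout, so I have no ligation signal to lose. I will follow the sheet, using 1% paraformaldehyde and Triton on the coverslips from both before and after replating.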